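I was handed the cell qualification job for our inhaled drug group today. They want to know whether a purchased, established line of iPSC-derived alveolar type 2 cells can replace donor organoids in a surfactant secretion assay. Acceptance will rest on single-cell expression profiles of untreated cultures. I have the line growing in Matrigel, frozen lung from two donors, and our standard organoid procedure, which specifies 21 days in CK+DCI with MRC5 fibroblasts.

A quick run of both through our standard procedure could reject a perfectly usable line. MRC5 cells sustain donor organoids, but within seven days they can cost derived cells SFTPC expression and drive some toward a KRT17-positive transitional state. I would be blaming the supplier for something I had done.

So the purchased cells stay feeder-free. They should fill out about three times faster, which means counting backward from capture. I will start donor cocultures on day minus 21 and derived cells on day minus 7, using droplets at 400 cells/µL and inserts at 10,000 cells to check format. Everything gets CK+DCI every other day.

I also need uncultured type 2 cells from both donors on capture day. I will sort live cells, use EPCAM to exclude feeders, and leave SFTPC ungated so that drift stays visible.

The evidence comes from a single line, feeder and medium, so first I will compare SFTPC and KRT17 after a week with and without MRC5, and confirm growth rates. My report must acknowledge the unequal feeders and culture times.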